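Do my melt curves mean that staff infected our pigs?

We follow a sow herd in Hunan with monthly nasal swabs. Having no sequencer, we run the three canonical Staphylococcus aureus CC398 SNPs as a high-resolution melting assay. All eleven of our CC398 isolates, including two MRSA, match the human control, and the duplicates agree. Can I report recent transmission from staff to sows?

Best answer: The usual reading equates human alleles with human origin, but those alleles only exclude the classic livestock lineage of Europe and North America. China has a separate animal-adapted clade, including pig MRSA, that types as human on any instrument.

Send the isolates out for genome sequencing and build a recombination-masked core-genome tree. Above all, include Chinese animal genomes, with methicillin-susceptible ones, since these make up most of that clade. Add international references and regional worker and patient genomes. Then map host, SCCmec, resistance genes and the immune evasion genes scn, chp and sak.

Call your isolates regional livestock if they sit in a supported clade with Chinese animal isolates and lack a complete immune evasion cluster. Look for tet(L) as support, rather than the classic lineage's tet(M), but let no single gene decide. Isolates that cluster with human ones, generally retaining immune evasion genes, are human-associated. Leave other placements unresolved.

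Farm sampling is too thin to say how common the regional clade is, so hold the transmission claim until you have placed your own isolates.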